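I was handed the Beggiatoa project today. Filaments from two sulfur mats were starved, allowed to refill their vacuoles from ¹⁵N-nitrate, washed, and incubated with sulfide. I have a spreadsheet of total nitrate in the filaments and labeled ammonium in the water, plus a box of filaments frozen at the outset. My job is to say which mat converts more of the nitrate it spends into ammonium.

A quick ratio of my two columns would make whichever mat retained more old nitrate look less efficient. Starving need not empty vacuoles, and half-labeled contents would hide half the ammonium. I cannot guess the labeling in these filaments.

So I'll start with the box, extracting three samples per mat and measuring ¹⁵N-nitrate over total nitrate to get each mat's own f. Then I'll compute excess ¹⁵N-ammonium formed / (f × nitrate spent), after checking that no fresh nitrate entered and altered f. Until then, I won't read biology into either a shortfall or a difference.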